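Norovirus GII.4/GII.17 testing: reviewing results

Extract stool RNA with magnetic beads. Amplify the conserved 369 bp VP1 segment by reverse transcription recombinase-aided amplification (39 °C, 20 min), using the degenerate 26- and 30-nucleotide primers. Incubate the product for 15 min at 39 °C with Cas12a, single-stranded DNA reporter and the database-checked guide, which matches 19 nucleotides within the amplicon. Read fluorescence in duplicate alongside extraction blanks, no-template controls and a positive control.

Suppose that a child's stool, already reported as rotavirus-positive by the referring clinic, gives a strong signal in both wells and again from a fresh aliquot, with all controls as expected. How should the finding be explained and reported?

The notable detail is the existing rotavirus result, which raises the question of whether another gut virus could have triggered the assay. For that to happen, its RNA would need to bind both long primers in the correct orientation and at an amplifiable spacing. The resulting product would then need to carry a close match to the 19-nucleotide guide, normally beside a suitable Cas12a recognition motif. Primer degeneracy and the low reaction temperature allow some mispriming, but stray products would still fail this second, independent check. Rotavirus is unrelated to norovirus, and its own VP1 is a polymerase that shares only a name with the norovirus capsid protein. Astroviruses and enteroviruses are also far too divergent in sequence, and the guide has been checked against databases. Cross-reaction is not a credible explanation.

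Strong duplicate signals, repetition from a fresh aliquot and clean blanks support norovirus RNA being present in the stool. Both viruses are common in children and spread by the same route, so finding them together is unsurprising.

Report the result as: “Norovirus RNA detected by the GII.4/GII.17 assay, which does not distinguish these genotypes. Together with the referring clinic's rotavirus result, this is consistent with co-infection.” Either or both may be contributing to the illness. Notify the clinic so that norovirus infection-control precautions can be applied.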